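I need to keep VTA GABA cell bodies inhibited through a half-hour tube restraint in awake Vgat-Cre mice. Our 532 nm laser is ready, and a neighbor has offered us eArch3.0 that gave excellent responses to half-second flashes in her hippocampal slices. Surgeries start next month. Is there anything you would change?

Switch to eNpHR3.0, with continuous light at about 10 mW. It can suppress these neurons for your whole half hour, whereas Arch's effect may dwindle within a minute and leave you with a false negative. Flashes in slices cannot tell you which pump keeps working in vivo.

This rests on little evidence, and experience elsewhere is mixed, so run a full-length optrode pilot. Express lit firing as a percentage of unlit firing, both during restraint, binning by seconds at first and minutes later. It should stay low without creeping toward 100%.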